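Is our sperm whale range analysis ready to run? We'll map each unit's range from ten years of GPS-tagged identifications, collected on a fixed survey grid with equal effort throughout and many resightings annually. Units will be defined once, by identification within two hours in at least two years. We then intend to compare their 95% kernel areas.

Uneven searching is what most reviewers would query, and your equal-effort grid answers them.

What holds me back is defining membership once from ties that last forever. Pooling such ties can combine sets with separate histories, and anything measured on the combination then describes a mixture.

If two units used different waters before gradually merging, you would draw one oversized range and describe a wide-roaming unit that didn't exist in those years. Matrilines that often separate could also mislead you. Because either arrangement can generate plenty of links, checking for a solitary bridge is insufficient.

Add one stage before mapping. Within each provisional unit, calculate daily half-weight indices for every well-observed year and look for modules, with modularity over roughly 0.3 suggesting a real division. Tabulate their days together and apart. Preserve originally distinct units wherever separation develops into near-constant company, record the timing, and map them before and after it. If association only fluctuates, keep one unit, label its modules, and compare pooled and separate maps.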